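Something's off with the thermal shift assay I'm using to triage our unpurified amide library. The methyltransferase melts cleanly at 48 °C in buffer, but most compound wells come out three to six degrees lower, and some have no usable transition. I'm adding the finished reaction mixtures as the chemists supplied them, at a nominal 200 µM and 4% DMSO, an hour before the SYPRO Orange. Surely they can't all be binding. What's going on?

Most likely the reaction leftovers are destabilising your protein. At 200 µM product, every well also gets coupling reagent, by-products and base, often in severalfold excess. Surviving activated acid or coupling reagent can modify the protein during that hour, so quench with ethanolamine and screen at 20 to 50 µM.

Next I'd suspect pH or solvent. Spot a mock well on pH paper, and move to 100 mM HEPES if it has drifted. If your 48 °C reference lacked DMSO, 4% could explain part of the drop. The missing transitions may also reflect aggregates or dye interference. High starting fluorescence suggests unfolded protein or dye binding to aggregates, while a flat, low trace suggests quenching or precipitation. Dilution helps with these too.

One plate should separate them. Run 4% DMSO, each reagent alone, and a mock reaction without amine, both quenched and unquenched, at 200, 50 and 20 µM equivalents. Include a few bad mixtures with dye but no protein. If the mock reproduces the drop, it's the chemistry. Also spike SAH into the mock to check that you can still see stabilisation.

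Then rescreen where the mock shifts the melt by under a degree, using it as your reference. If that is too dilute to show binding, clean up by plate-based solid-phase extraction or triage by SPR, and confirm hits with purified material.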